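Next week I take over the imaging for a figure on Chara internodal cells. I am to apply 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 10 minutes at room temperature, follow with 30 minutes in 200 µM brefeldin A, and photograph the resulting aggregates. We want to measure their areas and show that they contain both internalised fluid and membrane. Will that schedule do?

The brief warm pulse makes me pause, because I know what it does when individual Chara endosomes are scored. After an ordinary chase, upwards of two in five of those containing Alexa show no FM4-64, and it is tempting to call that sorting. If I needed to co-label those endosomes, I would load for 45 minutes on ice and allow about 40 minutes at room temperature afterwards.

But my objects are brefeldin A aggregates. Each pools many vesicles, and the two dyes overlap well in them after exactly this pulse and drug treatment. That holds whatever causes the disagreement in single endosomes. The figure also makes no claim about whether fluid and membrane arrived in the same vesicle, so stray spots of one colour have no bearing on its message. A longer, chilled load would add time without fixing anything that affects this measurement.

I'll follow the schedule as written, collect both channels with the same settings for every cell, outline the aggregates, and report their areas and dye content.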